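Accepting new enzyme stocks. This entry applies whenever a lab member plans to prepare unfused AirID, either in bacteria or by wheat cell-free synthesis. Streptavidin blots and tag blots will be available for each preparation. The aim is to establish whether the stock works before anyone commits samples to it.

Unfused AirID from either source can be active without showing any detectable biotin on itself. A blank enzyme lane is therefore no ground for disposal.

1. Obtain an unbiotinylated AviTag substrate that differs in size from AirID, so that new label is easy to assign.
2. Incubate 1 µM substrate and 2 µM purified enzyme with 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride at 37 °C for 30 minutes. This exposes activity that enzyme alone would conceal.
3. Run a duplicate without enzyme, because background must be resolved before scoring.
4. Blot for biotin and the enzyme's tag, to see both product and enzyme.
5. Try more ATP if labelling is poor, as the starting amount suits radiolabel detection. If the blot stays blank, check expression, reagents and detection.
6. Retain every stock that labels the substrate. Since ordinary BirA can do that too, go on to test a bait fusion on a known partner, controlling with unfused AirID and a non-interacting protein.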